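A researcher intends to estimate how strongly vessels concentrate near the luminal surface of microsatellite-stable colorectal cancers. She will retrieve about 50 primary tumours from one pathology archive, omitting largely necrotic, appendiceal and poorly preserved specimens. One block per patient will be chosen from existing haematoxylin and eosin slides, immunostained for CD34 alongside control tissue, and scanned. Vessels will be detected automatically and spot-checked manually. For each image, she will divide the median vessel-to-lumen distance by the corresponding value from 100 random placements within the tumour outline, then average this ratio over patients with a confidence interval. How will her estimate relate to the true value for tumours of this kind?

Let's begin with what we are measuring, which is the position of CD34-positive objects relative to the lumen. If vessels had no preferred location, their median distance would match that of random points in the same outline, and we would get a ratio near one. Tumour shape, vessel number and overall staining strength are largely accounted for within each image.

What else could move the ratio? CD34 also marks some fibroblasts, especially in normal submucosa, and counting those at depth could hide a luminal concentration. However, the desmoplastic stroma of these cancers is mostly CD34-negative, we stay inside the tumour outline, and the spot checks should reveal extensive miscounting. Debris on an ulcerated surface could push the other way, but is similarly recognisable. Vessels in surface granulation tissue are real vessels, so they affect the explanation for the pattern without invalidating its measurement.

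Now we can ask whether this archive could create the result. Selection would have to favour tumours or blocks by their vessel arrangement. Blocks are chosen on haematoxylin and eosin before the CD34 pattern is known, and the exclusions mainly remove a different tumour site or unreadable tissue. Even if a tenth of relevant tumours were omitted and their ratios differed by 0.2, our mean would shift by only 0.02. Storage might weaken staining, but it would need to do so differently with depth, and consistently across patients, to matter much. Using one block per patient mostly adds scatter, which the interval includes.

So we should expect her estimate to lie close to the true mean for reasonably preserved, resected microsatellite-stable tumours, within about the stated uncertainty. If the between-patient standard deviation were 0.2, for illustration, the 95% interval would be roughly ±0.06. A ratio clearly below one would indicate real concentration towards the lumen.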